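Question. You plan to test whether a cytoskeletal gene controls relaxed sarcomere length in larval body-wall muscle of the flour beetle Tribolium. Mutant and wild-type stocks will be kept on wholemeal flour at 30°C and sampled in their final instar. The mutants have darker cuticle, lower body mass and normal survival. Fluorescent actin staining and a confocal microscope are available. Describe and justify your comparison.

Model answer. Sharing a developmental stage does not make the groups alike in size. When an accompanying trait contributes to a measurement, its contribution is easily assigned to the factor being tested. In brain MRI, for example, the apparent effect of nerve fibres spreading apart includes an effect of density, because such regions tend to contain less myelin.

Here, smallness accompanies the mutation. In Drosophila larvae, sarcomere length can increase with size within an instar. If beetles are similar, the mutants would have shorter sarcomeres, and a growth gene could be mistaken for a regulator of sarcomere length. The fly findings are not uniform, and may not transfer.

I would therefore run a pilot on one identified muscle, pinned consistently, plotting sarcomere length against whole-fibre length for each stock. I would avoid body-shape markers and assay locomotion, since in flies Tubby shortens sarcomeres and reduced contraction can lengthen them. Before the main experiment I would define a common fibre-length window from the beetle data, as 400–500 µm is a fly value. Finally, I would compare larval means within it, reporting exclusions and including fibre length and batch in the model.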